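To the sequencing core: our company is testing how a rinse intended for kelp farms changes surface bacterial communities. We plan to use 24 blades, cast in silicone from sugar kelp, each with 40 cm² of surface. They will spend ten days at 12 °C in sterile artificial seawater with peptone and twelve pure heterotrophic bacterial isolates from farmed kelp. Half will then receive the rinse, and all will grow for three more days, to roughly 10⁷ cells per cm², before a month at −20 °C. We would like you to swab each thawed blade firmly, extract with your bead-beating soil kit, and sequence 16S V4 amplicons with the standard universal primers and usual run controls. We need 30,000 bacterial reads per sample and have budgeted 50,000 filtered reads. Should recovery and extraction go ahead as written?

The usual worry with kelp and universal V4 primers is that chloroplast and mitochondrial sequences swallow the reads. Here, though, the blades are silicone, the seawater is artificial and the inoculum is twelve pure heterotrophs. We have no kelp tissue for a firm swab to tear, so gentler sampling or blocking oligos would gain us nothing.

Could we be short of material? Each blade should carry about 40 cm² × 10⁷ cells per cm² = 4 × 10⁸ cells. Recovering just 1% would give us 4 × 10⁶, enough to dwarf ordinary kit contamination, which should also be recognisable against a known community.

A month at −20 °C followed by thawing may kill or rupture some cells, but we need only their DNA, which should keep well, and firm swabbing collects the biofilm matrix along with intact cells. Bead beating should open the tougher isolates without shearing DNA too finely for such a short amplicon. Remaining differences in lysis or gene copy number apply to both groups.

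We should also ask what else comes off on the swab. Cured silicone is unlikely to shed anything that troubles PCR, and the soil kit is built to remove salts and organic inhibitors, which should cover peptone and residual rinse. Silicone can absorb hydrophobic ingredients and so might prolong exposure, but that bears on how well the model represents kelp rather than on recovery.

DNA from any cells killed by the rinse could linger and soften a difference. However, three further days of growth in peptone favour the survivors' DNA, and viability dyes would mislead us after freezing, so this gives us no reason to alter extraction.

As for depth, we need 30,000/50,000 = 60% of filtered reads to be bacterial, and bacteria are the only substantial source of template.

Yes, we should go ahead as written. I expect nearly all filtered reads to come from the isolates, and I am highly confident that the budgeted depth will meet the target.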